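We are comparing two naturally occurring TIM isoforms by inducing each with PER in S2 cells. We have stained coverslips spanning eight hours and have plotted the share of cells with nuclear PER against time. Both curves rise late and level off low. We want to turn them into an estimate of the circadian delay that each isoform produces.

The observed lag roughly equals the time to become ready for import plus the time to be imported. The second term depends on importin α1, which some sublines apparently lack in sufficient amounts. When that term dominates, isoform differences are obscured. Adding importin should shrink it, so first run wild-type PER and TIM with full-length importin α1 or empty vector. If entry becomes earlier or fuller, compare isoforms at a fixed dose, keeping unsupplemented wells. Evidence is sparse, and importin seems not to limit fly period, so verify circadian delays in pacemaker neurons.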